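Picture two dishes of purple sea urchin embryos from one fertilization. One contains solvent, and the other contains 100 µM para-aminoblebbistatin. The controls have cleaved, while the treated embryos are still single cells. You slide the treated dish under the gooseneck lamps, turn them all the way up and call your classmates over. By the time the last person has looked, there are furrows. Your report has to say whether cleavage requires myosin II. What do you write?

Before you write that the embryos managed without myosin, think about those lamps. We call this drug photostable, yet five to seven minutes of intense white fiber-optic light can undo the arrest with no washout at all. Constriction begins promptly, and it can go all the way to two cells. You may have switched myosin back on by looking.

So run it again. Add the drug about an hour before cleavage and put that dish under foil. Use the controls as your clock. When you want a look, take out 200 to 300 microliters, glance at it in dim transmitted light and throw it away. A little elongation or flattening is normal.

Once the controls divide, deliberately give one small sample five to seven minutes at full brightness. Keep another dark, match their temperatures, and tally furrows and finished divisions separately. That check matters because our evidence is qualitative and from one species. We infer that light inactivates the drug, but we haven't excluded heating. Base your answer about myosin on the embryos that stayed dark.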